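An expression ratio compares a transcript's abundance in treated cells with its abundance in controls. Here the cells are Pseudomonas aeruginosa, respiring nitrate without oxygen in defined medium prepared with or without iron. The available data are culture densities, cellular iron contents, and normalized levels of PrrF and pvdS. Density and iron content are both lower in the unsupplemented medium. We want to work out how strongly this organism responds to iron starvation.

The usual approach equates iron omission with induction, but poor growth and low iron demonstrate only deprivation. Transcripts accumulate when cells both sense scarcity and can act on it. Nitrate respiration requires iron, which may explain why omission nearly arrests growth and leaves PrrF and pvdS ratios near one. Iron should therefore be restricted yet obtainable. Add 10 µM calprotectin, which binds Fe(II), to medium containing 5 µM Fe(II) and 1 mM calcium. Growth should continue while both ratios climb steeply. Findings vary between laboratories, so test that prediction against buffer-treated cultures.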